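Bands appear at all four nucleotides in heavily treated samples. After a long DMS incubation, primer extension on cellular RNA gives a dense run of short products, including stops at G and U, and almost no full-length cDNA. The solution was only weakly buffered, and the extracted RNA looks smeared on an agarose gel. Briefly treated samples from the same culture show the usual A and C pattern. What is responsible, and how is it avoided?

The most likely cause is overtreatment with DMS, compounded by acidification, which has damaged and fragmented the RNA. DMS hydrolyses to methyl sulfate and methanol, releasing acid that soon overwhelms a weak buffer. Heavy methylation, especially at G N7, together with low pH promotes base loss and strand breakage, and stressed or lysing cells expose their RNA to nucleases. Reverse transcriptase stops at a broken end whatever the base, hence the G and U bands. Multiple hits per molecule also mean that it rarely gets far from the primer. The normal pattern after brief treatment argues against a problem with the culture or primer.

To avoid it:

- Return to the brief treatment and titrate from there. About 0.5 to 1% DMS for 2 to 4 minutes at growth temperature is a reasonable start. Choose a dose that leaves roughly 70 to 80% of the mock's full-length cDNA.
- Buffer strongly, for example with 100 to 200 mM HEPES at pH 7.5 to 8 if the cells tolerate it, and check the final pH. Avoid Tris, which reacts with DMS.
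- Quench promptly with a large excess of cold 2-mercaptoethanol, then pellet and wash. Undissolved DMS droplets can carry over and keep reacting during extraction.
- Lyse straight into phenol or guanidinium and keep the samples cold.

The quickest check is a short time course in weak and strong buffer, measuring the final pH and running the RNA on a denaturing gel before extension. If buffering restores sharp rRNA bands, acid was the main source of breakage. If the RNA is intact but products remain short and confined to A and C, the dose is still too high. Smearing in a mock incubated equally long points to nucleases or handling. Include a control with DMS added after the quench, which should resemble the mock.

Discard the heavily treated data, since background subtraction cannot rescue them. If brief treatment gives too little signal, use more RNA.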